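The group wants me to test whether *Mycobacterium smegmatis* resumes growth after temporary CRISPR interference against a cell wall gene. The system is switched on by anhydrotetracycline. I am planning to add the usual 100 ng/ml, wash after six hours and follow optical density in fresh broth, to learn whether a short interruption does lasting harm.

That 100 ng/ml is a dose for switching repression on, and I also need it off. Flat density alone won't establish lasting harm. Trypanosomes with inducible VSG RNAi can arrest fully at a mere 300 pg/ml doxycycline and regrow after washing, though I wouldn't assume either the dose or the outcome transfers to bacteria. I will dilute my inducer in threefold steps, wash half of each culture at six hours, and track growth and target mRNA. I'll use the lowest dose that fully arrests the unwashed half, and assess damage only after repression lifts.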